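Hang a 27 kDa labelling enzyme on the front end of the protein Tau, and it can stop binding cells. Its known binding repeats are intact, but the enzyme probably covers another contact region. The cells seem to have no receptor.

Now take the mouse brain's daily clock. Extra CRY1 protein lengthens its cycle, but less so when CRY1's partner PER2 is fused to luciferase, although untreated rhythms look similar. Possibly the fusion alters their interaction. In both cases, an apparently sound reporter may understate what the natural protein does.

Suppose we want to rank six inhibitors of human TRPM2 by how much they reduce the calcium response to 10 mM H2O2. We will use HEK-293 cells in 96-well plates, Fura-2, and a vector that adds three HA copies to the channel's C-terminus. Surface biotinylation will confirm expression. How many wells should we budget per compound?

Notice that every well relies on one modified stand-in. Extra material beside a working region can spoil its contacts while the protein looks healthy. Our repeats, like the enzyme on Tau, adjoin something important, the NUDT9H gating domain, and probably disturb it. Biotinylation offers the same false comfort as the untreated rhythm.

This construct is known to reach the surface with almost no peroxide response and much weaker ADP-ribose currents. With so little to inhibit, good and useless compounds would look alike, and extra wells would only repeat the defect.

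So the number must wait. Insert a stop codon directly after the first HA repeat, which brings back most function. Run a pilot plate of single-HA, untagged and mock-transfected cells, since full equivalence is unproven. Then calculate replicates from the single-HA response above mock and its variability.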